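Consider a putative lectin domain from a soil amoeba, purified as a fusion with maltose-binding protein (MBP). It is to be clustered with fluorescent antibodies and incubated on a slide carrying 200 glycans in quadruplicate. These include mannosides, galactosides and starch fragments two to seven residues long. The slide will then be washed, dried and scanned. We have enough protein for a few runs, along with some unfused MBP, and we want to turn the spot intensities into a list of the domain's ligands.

A spot fluoresces whichever half of the fusion holds it there. MBP binds starch fragments, so we must suppress its contribution.

Let L be the effective concentration of printed ligand, with dissociation constant K, and C that of a soluble competitor, with constant Kc. Empty, spot-bound and competitor-bound MBP occur in the ratio 1 : L/K : C/Kc. The spot-bound fraction is therefore

f = L / [L + K(1 + C/Kc)].

For 10 mM maltose, with Kc near 1 µM, the factor in parentheses is about 10,000. That sounds decisive, but printed maltotriose has K near 0.16 µM, so its apparent constant rises only to 1.6 mM. Local concentrations in a dense spot need not be negligible beside that, and clustered tags probably gain avidity. Thus maltodextrin spots can stay bright.

For 10 mM maltotriose, the factor is about 62,500 and the apparent constant becomes 10 mM, a sixfold improvement. Since washing with plain buffer sends C toward zero, it also makes sense to maintain competition throughout.

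The procedure follows from this.

1. Preincubate the fusion for 15 minutes with **10 mM maltotriose** in PBS, pH 7.4, containing 0.1% BSA and any required metals. Use this buffer for the antibodies and slide incubation too.
2. Put **1 mM maltotriose** in all three washes, the first two with 0.01% Tween-20, and spin dry.
3. Run equimolar MBP with and without competitor, using identical antibodies known to recognize the occupied tag. Its spots should disappear with competitor. Otherwise, lower the protein or strengthen the wash competition.
4. List glycans positive in all four replicates and absent from the blocked control.

The algebra cannot guarantee blank spots, and experimental support is only qualitative, weakest for the washes, so step 3 is essential. The same equation applies to any lectin that binds maltotriose, so testing α-glucan specificity requires a construct without MBP.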